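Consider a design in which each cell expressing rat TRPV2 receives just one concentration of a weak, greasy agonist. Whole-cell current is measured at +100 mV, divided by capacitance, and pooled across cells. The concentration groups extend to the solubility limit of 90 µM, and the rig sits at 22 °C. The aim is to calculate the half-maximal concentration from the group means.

The natural first attempt is to read every cell after the same exposure. To see what that measures, approximate activation by one exponential:

I(c,t) = Iss(c) × [1 − exp(−t/τ)].

Here c is concentration, τ is the time constant, and the steady current is Iss = Imax/[1 + (EC50/c)^h]. Because τ generally depends on c, early readings shrink the points unequally and deform the curve. Reaching 95% requires about 3τ.

Solubility rules out hurrying the response with more agonist. Heat sensitization increases the current but can leave τ at minutes or longer. It follows that the recording itself must also be accelerated.

Therefore, ramp once to about 60 °C without agonist, then remain at a subthreshold 42 °C. Use calcium-free solutions and one cell per coverslip. Record the warm baseline, apply the assigned concentration until the current is flat, subtract, and fit Iss to the pooled densities.

This yields an apparent EC50 for primed channels at 42 °C, provided the highest groups level off. Generality across agonists is uncertain, so verify the plateaus against identically heated vehicle and untransfected controls.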